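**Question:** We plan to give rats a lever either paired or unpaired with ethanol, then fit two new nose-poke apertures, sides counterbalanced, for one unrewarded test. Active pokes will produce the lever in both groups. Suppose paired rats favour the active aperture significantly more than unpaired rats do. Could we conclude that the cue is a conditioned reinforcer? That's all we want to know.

**Best answer:** Many will object that rats may simply like making a lever move, but your unpaired group earns the same movement.

More interesting is that you sample a brand-new behaviour just once. An early reading can fall short of an effect that takes time to emerge. With ethanol cues, preference may appear only in some later sessions, and only in rats that engaged the lever during training. Exploration of the apertures is an unproven explanation, and brief habituation is no guaranteed cure. Laboratories differ, with food cues commonly working at once, so anyone needing to interpret a null should check their own timing over about four daily tests.

But that problem misleads by hiding an effect, and you are supposing that you've found one. A delay could have made your difference smaller than it would later become. It couldn't have created it.

So yes. Report active minus inactive pokes in paired rats, less the same difference in unpaired rats, with its confidence interval, and conclude from that session that the cue reinforced a new response.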